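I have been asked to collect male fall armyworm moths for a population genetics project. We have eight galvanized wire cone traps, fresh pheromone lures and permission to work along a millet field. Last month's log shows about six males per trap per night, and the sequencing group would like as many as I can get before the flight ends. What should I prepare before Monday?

I wonder whether they can see gray wire against leaves. Corn earworm males appear to steer by brightness as well as scent, and white wrapping raises their catch, sometimes modestly and sometimes severalfold. That may not hold for armyworms, so I need to check.

I'll cover four traps in white cheesecloth, tying cone and collector separately and leaving the openings clear. Each gets a bare partner with an identical lure, and partners swap places nightly. If the covered traps consistently take over half of their pairs' catch, I'll cover the rest.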